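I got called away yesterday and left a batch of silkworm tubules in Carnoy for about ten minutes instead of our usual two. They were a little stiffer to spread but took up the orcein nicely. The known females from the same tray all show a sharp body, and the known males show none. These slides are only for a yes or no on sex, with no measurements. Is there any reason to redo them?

There's no reason to redo them. Ten minutes in Carnoy is well within ordinary fixation times, and the extra stiffness is just the tissue hardening a little more. Your known females and males from the same tray show that the stain still separates the sexes, so score the batch as usual.

If an individual piece spread too thickly to read, use the nuclei along its thinner edges, and call it male only after seeing plenty of clear ones without a body. Next time tubules turn out stiff, a minute or so in a drop of 45% acetic acid before staining will help them spread.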